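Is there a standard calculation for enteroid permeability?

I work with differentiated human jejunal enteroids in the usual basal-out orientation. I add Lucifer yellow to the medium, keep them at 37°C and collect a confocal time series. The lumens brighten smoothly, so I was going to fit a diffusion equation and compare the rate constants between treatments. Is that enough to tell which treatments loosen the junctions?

No, because the rise may reflect active transport. Apical efflux pumps face the lumen in your cultures, and one of them, probably BCRP, can drive Lucifer yellow inside. A tight epithelium then becomes bright, and your fit would label it highly permeable.

Treat the rising phase as a loading step, and measure how well the dye stays in. Use 100 µM for around 30 minutes, or until the curve flattens. Keep imaging some 40 mature enteroids for another 90 minutes with calcium present. Divide each lumen-to-bath ratio by its value when loading ended. Intact enteroids should stay near one on this retention scale.

Next, chelate the divalent cations with excess EDTA. Within half an hour, previously sealed lumens should dim toward the bath level. Set your pass mark between untreated and EDTA-treated retention, and require loading, holding and release. An enteroid that never brightens could be either leaky or pumping poorly.

Support for this is limited, and not every group sees accumulation. Try the whole sequence on your own untreated cultures before adopting it.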